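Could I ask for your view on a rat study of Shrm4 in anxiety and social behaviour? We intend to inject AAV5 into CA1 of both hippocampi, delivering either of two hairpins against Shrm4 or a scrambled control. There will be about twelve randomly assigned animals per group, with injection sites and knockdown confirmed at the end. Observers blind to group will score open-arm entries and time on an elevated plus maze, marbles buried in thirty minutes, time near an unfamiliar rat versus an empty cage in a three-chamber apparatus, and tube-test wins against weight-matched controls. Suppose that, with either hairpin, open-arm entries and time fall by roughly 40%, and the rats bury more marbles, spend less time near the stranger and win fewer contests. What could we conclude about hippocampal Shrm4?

Let's start with whether the behaviour belongs to Shrm4. A hairpin can repress unintended transcripts, but we have two different sequences giving the same pattern, and they would need to hit separate targets with matching consequences across four tasks. That is unlikely. Surgery, virus and the general burden of hairpin expression are shared with the scrambled group, and we can check that the CA1 cell layer is intact in the sections used to confirm the injections.

Next, could the rats simply be sluggish or unwell? That would reduce open-arm entries and might cost them tube contests. But a deficit large enough to cut entries by 40% should also reduce digging, and our rats bury more marbles. We also see less time in the open arms and near the stranger, measures that depend more on where an animal chooses to stay than on how far it walks. General inactivity fits poorly, then. Closed-arm entries, the percentage of entries into open arms and chamber crossings let us confirm that from the same sessions.

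Then we should ask whether we have separate anxiety and social effects. An anxious rat may well avoid a stranger and back out of a tube, and burying can reflect either anxiety or repetitive behaviour. This leaves the behavioural findings intact, but means we shouldn't count the four tasks as four independent functions of the protein.

So we can reasonably conclude that reducing Shrm4 in CA1 increases anxiety-like behaviour and reduces social approach and tube-test dominance, meaning that normal Shrm4 levels there are needed for normal behaviour in these tasks. Agreement between two hairpins, with verified placement and knockdown, makes that a well-supported causal reading. The cellular mechanism, and whether the social changes follow from the anxiety, remain questions for further work.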